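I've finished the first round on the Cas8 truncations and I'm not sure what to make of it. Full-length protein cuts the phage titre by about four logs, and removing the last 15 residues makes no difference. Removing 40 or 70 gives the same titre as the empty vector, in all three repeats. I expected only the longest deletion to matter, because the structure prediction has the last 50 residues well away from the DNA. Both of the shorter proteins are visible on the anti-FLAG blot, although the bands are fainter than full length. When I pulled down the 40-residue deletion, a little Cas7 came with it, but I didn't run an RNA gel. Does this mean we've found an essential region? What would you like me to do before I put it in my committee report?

Not yet. Protection depends on the stretch between 15 and 40 residues from the end, but plaque assays can make weak interference look dead, probably because repeated infection cycles swamp it. The fainter bands and weak Cas7 recovery make poor folding or assembly my best bet. A direct role, such as recruiting Cas3, is also possible and wouldn't require DNA contact.

Before the report, I'd do three things. First, transform three batches of pre-induced cells with protospacer, escape-mutant and empty plasmids, including full-length and no-spacer strains. Any reproducible, target-specific drop in colonies means residual activity. This can be more sensitive in type I-E; in other subtypes, check with a known weakened control.

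Second, blot the soluble fractions, then turn full-length expression down to match the 40-residue deletion and repeat the titres. If it still protects, low abundance alone isn't the explanation.

Third, repeat the pulldown with full length, the 15- and 40-residue deletions and an untagged control. Load equal Cas8, compare Cas7, and run extracted RNA on a 10 to 15% urea gel with SYBR Gold. Reduced Cas7 and crRNA would indicate an assembly defect, though not necessarily inactivity. Normal amounts would make target binding the next test, followed by Cas3 recruitment.

Check your subtype too. Many I-B, I-C and I-D systems translate Cas11 from within the end of the large subunit gene, so you may have truncated both proteins. If so, try supplying Cas11 separately.

If time runs out, you can already write: "Deleting 40 or 70 C-terminal residues abolished detectable phage protection, whereas deleting 15 had no effect. Both shorter proteins were detected at reduced levels, and residual interference, stability and assembly remain to be resolved."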